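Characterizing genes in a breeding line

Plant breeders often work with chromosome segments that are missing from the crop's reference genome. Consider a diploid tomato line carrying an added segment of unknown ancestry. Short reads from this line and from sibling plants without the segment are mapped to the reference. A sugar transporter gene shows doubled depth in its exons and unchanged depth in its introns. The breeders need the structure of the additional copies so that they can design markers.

Read depth counts only the DNA that resembles the reference closely enough to align. Introns usually diverge faster than exons, so a complete extra gene can contribute exon coverage alone and look exactly like an intronless retrocopy. Primers designed on that assumption might flank a long, unseen intron and fail.

Obtain long reads from plants with and without the segment, and scale each sample's depth to its genome-wide mean. Begin with ordinary genomic alignment, in which long reads can carry divergent introns into place alongside conserved exons. A complete copy appears as raised coverage over the whole gene, with many more variants in the introns.

An absence of excess does not exclude a retrocopy, whose reads may be clipped or rejected because they lack introns. Pass the candidate reads, with clipped and unmapped ones, to a splice-aware aligner such as GMAP, and look for exons joined directly. Keep this run separate, as it can leave most ordinary genomic reads unmapped.

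Design markers once one structure accounts for every alignment and recurs in other carrier plants.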